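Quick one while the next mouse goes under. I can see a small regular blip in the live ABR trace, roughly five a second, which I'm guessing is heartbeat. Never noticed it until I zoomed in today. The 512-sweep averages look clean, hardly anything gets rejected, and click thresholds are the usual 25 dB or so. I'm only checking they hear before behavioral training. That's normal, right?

Yes, that's normal, and it's almost certainly the heartbeat. Five a second is 300 beats per minute, which is reasonable for an anesthetized mouse, particularly under ketamine and xylazine. Needle electrodes readily pick up the ECG, but it isn't locked to the clicks, so it mostly averages away over 512 sweeps. With clean averages, few rejections and your usual 25 dB thresholds, you can carry on as you are.

It would only need attention if it started causing lots of rejections or obscuring the waves near threshold. If that happens in a later mouse, reseat the needles at the vertex and just below the ear, keeping the ear needle away from the neck so it picks up less of the heart. Keep the animal near 37 °C as usual, since cooling slows both the heart and the ABR. For a borderline threshold, repeating that level and overlaying the two averages is the quickest way to decide.

Clicks are fine for a general hearing check. If your training uses high-frequency tones, add a tone pip at the training frequency while the mouse is under, because strains such as C57BL/6 can lose high-frequency hearing while their click thresholds still look normal.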